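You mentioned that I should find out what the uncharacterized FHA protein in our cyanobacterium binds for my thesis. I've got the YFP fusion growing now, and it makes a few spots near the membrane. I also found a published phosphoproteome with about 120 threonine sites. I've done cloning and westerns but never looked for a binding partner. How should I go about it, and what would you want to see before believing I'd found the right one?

I'd use your YFP fusion for a pulldown with mass spectrometry, comparing it with a version that can't bind phosphothreonine. Use the 120 sites to rank the hits afterwards, since the real site may be missing from that list.

Start by changing the FHA domain's conserved phosphate-binding arginine to alanine, locating it by alignment. If the mutant expresses normally but loses its spots, you have good evidence for phosphodependent recruitment. Image untagged cells too, because pigment fluorescence can mislead, and check by western that the fusion is intact. Meanwhile, look at conserved neighbouring genes, which often include the partner or its kinase.

For the pulldown, talk to your mass spectrometry facility first, then:

- Grow three or four replicates each of the fusion, the mutant and free YFP, starting with 100 to 200 mL under conditions that give spots.
- Bead-beat cold in 50 mM Tris pH 7.5 and 150 mM NaCl, with protease and phosphatase inhibitors.
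- Solubilize with 1% dodecyl maltoside for 30 minutes before clearing, or you may discard the partner with the membranes.
- Bind to GFP nanobody beads, which recognize YFP, for an hour, and wash three or four times in dilute detergent.

Prioritize proteins enriched over both controls, especially membrane proteins with a conserved phosphothreonine in a flexible cytoplasmic region. Don't discard a hit for a poor match to an FHA binding motif (usually defined by the third residue after the threonine), since contacts elsewhere on the protein or the site's abundance may matter more in cells. Expect phycobiliproteins and Rubisco as background. If nothing emerges, try mild formaldehyde crosslinking or proximity labelling for a transient interaction, or use purified FHA domain as bait if expression is low.

Before believing a candidate, I'd want to see that:

- It pulls down your protein in return, and phosphatase treatment abolishes binding.
- Purified FHA domain binds its phosphopeptide, but not the unphosphorylated version. If the peptide binds poorly, try the whole phosphorylated protein.
- Changing that threonine to alanine removes the interaction, and ideally the spots, without lowering protein levels. Check that the mutant is fully segregated, since many cyanobacteria carry multiple chromosome copies.

Matching phenotypes for the threonine and arginine mutants would then show that the interaction matters.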